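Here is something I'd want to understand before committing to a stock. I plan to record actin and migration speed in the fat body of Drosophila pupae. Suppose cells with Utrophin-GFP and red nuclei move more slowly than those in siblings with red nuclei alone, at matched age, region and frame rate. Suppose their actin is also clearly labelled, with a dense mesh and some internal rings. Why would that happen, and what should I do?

Switch to LifeAct-GFP, which can label these cells with no detectable effect on speed. Utrophin-GFP can slow them and produce a dense, unusually stable meshwork and internal rings, however good the labelling. The reason is unsettled. Stabilized actin may hinder movement, but the line's expression level, insertion site or genetic background could be responsible instead. Avoid GMA-GFP too, since it can change speed without rings. Repeat your sibling comparison with the new line, using pupae as replicates, and keep it if the confidence interval excludes a bias that matters.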